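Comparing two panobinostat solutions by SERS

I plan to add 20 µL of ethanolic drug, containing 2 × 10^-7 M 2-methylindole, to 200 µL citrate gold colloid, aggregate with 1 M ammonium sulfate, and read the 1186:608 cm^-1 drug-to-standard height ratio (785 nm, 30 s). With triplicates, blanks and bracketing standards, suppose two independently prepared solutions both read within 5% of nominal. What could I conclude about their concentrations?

You could conclude that both solutions are at their nominal concentrations to within about 5%, subject to the precision of your triplicates and calibration. If they have the same nominal concentration, they also agree closely with each other, although readings at opposite ends of that window could differ by about 10%.

The measurement supports this because the internal standard experiences the same colloid, aggregation and illumination as the drug. Taking the ratio cancels much of the variation in enhancement that makes raw SERS intensities unreliable. The blanks establish the background at the measured positions, the triplicates show repeatability, and the bracketing standards let you interpolate within a measured response. Standards and samples undergo the same elevenfold dilution into the colloid, so the results refer directly to the ethanolic solutions.

One might wonder whether choosing 1186 and 608 cm^-1 affects the answer. Bands from one molecule can scale differently with concentration, for example if its orientation on the gold changes as coverage rises. Another pair of bands could therefore give a calibration with a different slope or curvature. To bias your result, however, the chosen bands would have to behave differently in the samples than in standards of the same concentration. Here they contain the same drug in the same solvent, with the same amount of internal standard, and are read at the same two bands. Any concentration dependence of those bands is already built into the calibration, so there is no need to repeat the analysis with other markers.

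Report each interpolated concentration with its replicate spread, and state the band pair used. Because the solutions were made independently, their agreement with nominal also supports the reproducibility of your preparation.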